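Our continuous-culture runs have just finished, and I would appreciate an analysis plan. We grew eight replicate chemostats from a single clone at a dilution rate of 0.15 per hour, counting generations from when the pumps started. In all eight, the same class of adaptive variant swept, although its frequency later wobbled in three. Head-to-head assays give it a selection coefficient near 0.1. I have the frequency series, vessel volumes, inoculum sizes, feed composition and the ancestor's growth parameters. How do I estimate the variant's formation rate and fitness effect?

Model the chemostat itself, from inoculation onward. With selection this strong, the customary Wright–Fisher model returns the right s and a rate some three to five times too high, even at the correct effective population size. Its credible region can exclude the real value while the curves fit beautifully, since an inflated rate compensates for faulty timing. Your head-to-head assays can vouch only for s.

1. Set up three genotypes: ancestor, focal variant and other adaptive mutants. Use gᵢ = rᵢS/(S + k), dxᵢ/dt = xᵢ(gᵢ − D) and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Here g and r are actual and maximum growth rates, x is density, S and S₀ are vessel and feed nutrient levels, k is the half-saturation constant, D is dilution rate and Y is yield. Define s = ln(2) × (r_variant/r_ancestor − 1).

2. Advance in small time increments with Poisson draws for divisions, washouts and mutations. Simulate the period before pumping, but put generation zero at pump start, as you did. Each generation then takes ln(2)/D, or about 4.6 hours.

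3. Generate 10,000–100,000 runs under wide log-uniform priors and train a spline-flow neural posterior estimator. Check its stability with independently generated training sets.

4. Obtain eight separate posteriors. For the three wobbling vessels, cut the series after the initial sweep if the tail degrades the early fit. See how far the answers move when you change the other mutants' rate and benefit.

5. Before using any Wright–Fisher number, give both models synthetic chemostat data with known parameters close to yours. Record interval coverage and the ratio of inferred to true rate. Feeding a model its own simulations cannot reveal this bias.

6. Publish the chemostat estimates, noting that they are model-dependent and lack direct confirmation, or divide the Wright–Fisher rates by your ratio. If you can do neither, divide the estimate by four, its lower bound by five and its upper bound by three, and label the correction approximate. Support for that shortcut is narrow and applies only near s = 0.1, so step 5 is the better guide.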